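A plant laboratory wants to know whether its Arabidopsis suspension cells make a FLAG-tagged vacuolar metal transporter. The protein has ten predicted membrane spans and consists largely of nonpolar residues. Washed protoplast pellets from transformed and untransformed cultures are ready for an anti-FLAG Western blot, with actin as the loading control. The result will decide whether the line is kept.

A band requires protein to be present, enter the gel, transfer and bind antibody. Roughly:

Signal = amount present × fraction migrating properly × transfer and detection efficiency.

A blank lane therefore implies absence only if the other factors are adequate. Warming very hydrophobic proteins in SDS can push the second toward zero, probably by aggregation, even at the customary gentle 37°C. That fraction is particular to each protein, so neither actin nor another transporter measures it.

It follows that the first blot should vary temperature within one lysate. Because aggregation may be irreversible, the division must precede any warming.

Treat each pellet with DNase I to reduce viscosity, then mix 1:1 with room-temperature 2× Laemmli (final 2% SDS, 5% β-mercaptoethanol). Hold one portion at room temperature and another at 37°C for about 45 minutes. Run equal loads beside matching untransformed samples, expose long, and adopt the condition with the clearest specific signal.

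How often 37°C fails is unknown, and cooler need not always be better. Still, test room temperature before discarding the line.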